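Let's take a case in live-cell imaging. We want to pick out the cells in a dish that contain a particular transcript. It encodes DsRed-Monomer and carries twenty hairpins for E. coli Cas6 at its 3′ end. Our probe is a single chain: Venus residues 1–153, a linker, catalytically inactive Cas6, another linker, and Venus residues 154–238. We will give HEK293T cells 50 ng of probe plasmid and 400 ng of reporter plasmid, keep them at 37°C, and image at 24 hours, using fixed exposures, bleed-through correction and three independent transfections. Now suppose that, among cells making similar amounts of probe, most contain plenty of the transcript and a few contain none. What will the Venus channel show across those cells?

The deciding issue is whether the Venus halves can assemble while Cas6 is empty. Tethering gives them a high local concentration, and assembly is essentially irreversible, so even slow RNA-independent pairing could accumulate over 24 hours. Fixed exposures and bleed-through correction would not remove that fluorescence.

To defeat cell selection, however, background must approach the signal from bound probe. These halves are separated by a folded protein whose ends constrain their encounters. E. coli Cas6 has flexible RNA-binding regions that become ordered on the hairpin, offering a plausible switch towards a productive arrangement. Twenty sites on an abundant transcript should engage much of the probe, while the low probe dose limits both the unbound excess and pairing between molecules. Some background is plausible, but tethering alone does not imply equal brightness.

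The likeliest result is clear, mainly cytoplasmic Venus fluorescence in transcript-rich cells, with the few transcript-free cells dim or near background. The size of that contrast depends on linker geometry and must be measured, so the selection threshold should come from cells expressing similar amounts of probe with a hairpin-free DsRed reporter. Because assembled Venus persists, a positive cell indicates recent exposure to the transcript rather than its exact current abundance.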